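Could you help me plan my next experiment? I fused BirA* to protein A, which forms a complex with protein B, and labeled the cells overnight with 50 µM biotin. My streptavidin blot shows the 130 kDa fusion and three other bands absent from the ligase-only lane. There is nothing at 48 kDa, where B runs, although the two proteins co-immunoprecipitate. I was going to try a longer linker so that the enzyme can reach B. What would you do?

Put the ligase on B before changing the linker. Band intensity is approximately the product of local amount, proximity and ability to accept biotin. If B is a poor acceptor, extra reach is unlikely to help, and your other bands show that the enzyme already works.

Confirm that tagged B localizes normally, then label both lines and the ligase-only control together. Run each sample in a wide lane, slice the membrane, and probe adjacent strips with streptavidin, anti-A and anti-B. Realign them, remembering that the tag adds about 35 kDa.

The deciding comparison is how well B labels A versus itself. If A is strong while tagged and endogenous B are faint, proximity is supported and B is probably a poor substrate. Keep that construct despite its weak fusion band. If B labels itself well, consider tag position or abundance, and revisit your linker. If neither protein labels the other, the result is inconclusive.

There is little evidence on how common poor substrates are, which is why B needs its own test.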